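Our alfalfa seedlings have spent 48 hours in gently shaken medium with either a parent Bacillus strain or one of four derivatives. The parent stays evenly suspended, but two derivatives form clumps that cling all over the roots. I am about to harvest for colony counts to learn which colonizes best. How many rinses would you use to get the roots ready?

Use two gentle dips for every strain, even if clumps remain. They are probably biofilm, and rinsing them off would undercount your clumping derivatives. Photograph spare roots before and after dipping to check for losses.

Plate one set, but keep at least six dipped seedlings per strain intact. Pair each with a sterile seedling in fresh, uninoculated medium, shake for 48 hours, then dip the new root and determine its CFU/mm. If this reorders the strains and your photographs show heavy shedding, give more weight to success on the new root.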